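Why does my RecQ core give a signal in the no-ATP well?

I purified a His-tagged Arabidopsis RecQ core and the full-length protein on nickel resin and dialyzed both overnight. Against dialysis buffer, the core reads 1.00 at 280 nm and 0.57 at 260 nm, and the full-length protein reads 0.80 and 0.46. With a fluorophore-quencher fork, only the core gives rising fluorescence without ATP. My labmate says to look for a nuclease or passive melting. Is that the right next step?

Yes, it is. There would be an earlier step if your core had brought nucleotide along from the cells. A truncated motor can apparently keep enough through overnight dialysis to unwind DNA, even when its full-length parent does not. The warning is an A260/A280 near 1, and the response is to dialyze further and retest ATP dependence. Your two ratios are both just under 0.6, as expected for clean protein. Absorbance cannot exclude traces, but you have no excess to dialyze away and no difference between constructs to explain.

Go ahead and incubate the fork with the core without ATP. Stop with EDTA, SDS and proteinase K, including excess unlabeled competitor strand to prevent reannealing. Run the products on native and denaturing gels beside untreated and boiled substrate.

Shortened labeled DNA on the denaturing gel indicates a nuclease, so add a purification step. Intact, separated strands suggest melting by single-strand binding, which you can pursue by titrating the protein. If the duplex remains whole, check whether protein binding alone changes the dye's brightness.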